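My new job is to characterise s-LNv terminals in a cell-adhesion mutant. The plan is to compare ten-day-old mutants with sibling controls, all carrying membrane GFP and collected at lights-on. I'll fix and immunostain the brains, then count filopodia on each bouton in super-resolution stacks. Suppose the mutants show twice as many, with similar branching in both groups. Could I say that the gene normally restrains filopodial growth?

What bothers me is that I'd be counting survivors of a treatment. Wherever preparation destroys delicate objects, the final number reflects both how many existed and what fraction lasted. Two groups needn't lose the same fraction.

Here the treatment is fixation. Both counts would be too low, and if mutant filopodia happened to withstand it better, I'd mistake durability for extra growth. I don't know that they do, but normal branching wouldn't exclude it, and higher resolution wouldn't reveal the missing ones.

So I couldn't make that claim. The many thin filopodia on living s-LNv boutons are lost on fixation even when the arbor keeps its shape, probably because slender membrane is poorly stabilised. I'll count them in freshly dissected, unfixed brains, using native GFP in saline and allowing about 15 minutes from dissection. I'll alternate genotypes and match temperature and reporter copy number, since both may influence remodelling. Before using any fixed counts, I'll image the same terminals before and after fixation and calculate retention for each genotype. The claim itself will rest on blind scoring of the live stacks.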